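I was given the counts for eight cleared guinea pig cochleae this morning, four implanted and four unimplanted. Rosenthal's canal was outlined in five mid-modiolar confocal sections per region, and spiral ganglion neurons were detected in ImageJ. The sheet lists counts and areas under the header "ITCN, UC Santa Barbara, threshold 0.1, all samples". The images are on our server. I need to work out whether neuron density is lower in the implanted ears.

A hasty result with the 0.63 correction applied would put every density 37% below its proper value. I associate that factor with ITCN because the version from the official ImageJ website reportedly has no threshold field, runs at 0.0 and finds roughly 1.6 times as many neurons as a person would. My header says that all samples went through the Santa Barbara version at 0.1. That is already the setting I want, so I can use these counts as they stand.

The rest is the ordinary job.

1. I will look over the outlines and exclude any sections shadowed by an electrode, since hidden cells could pass for lost cells.
2. I will confirm that cell width and minimum distance suit our pixel size. My reference values are a 17 µm diameter and an 8.5 pixel minimum distance with a 10× objective.
3. As with any automated count, I will ask a colleague to count some identical areas from every turn by hand, blind to the group and the software's answer. Dividing the manual total by the automated total should give a value near one. I will do this turn by turn before making regional claims.
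4. I will calculate density as 10,000 × count / area in µm². Unimplanted guinea pig ears should average somewhere around 20 neurons per 10,000 µm².
5. I will average the sections within each region and then summarise each cochlea, because sections from one ear are not independent samples. If the ears are pairs from the same animals, I will keep that pairing in the comparison.

My report will give the difference between implanted and unimplanted ears with its confidence interval. It will also state the plug-in's source, the threshold of 0.1 and that no version correction was applied.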